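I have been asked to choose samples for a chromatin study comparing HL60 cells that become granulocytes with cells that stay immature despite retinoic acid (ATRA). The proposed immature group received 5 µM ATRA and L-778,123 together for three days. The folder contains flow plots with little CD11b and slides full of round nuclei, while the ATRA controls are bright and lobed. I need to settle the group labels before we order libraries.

A CD11b signal arises when a cell transcribes the gene, makes the protein and ships it to the membrane. Shipping depends on prenylated proteins, and L-778,123 inhibits prenylation. Continuous exposure suppresses surface staining, lobulation and respiratory burst even while granulocytic genes are strongly induced. My plots and slides could therefore agree on the wrong label, leaving us comparing two differentiating populations. Cell counts cannot settle this, since the compound stops growth by itself.

I will base the labels on mRNA.

1. I need untreated, compound-only, ATRA plus vehicle and ATRA plus compound cultures.
2. I will duplicate both ATRA cultures, wash out both agents at 24 hours and continue in fresh medium. That pulse is enough at 5 µM. If we lower the dose and the washed vehicle control fails to differentiate, I will restore ATRA to both washed cultures.
3. On Day 3, I will run RT-qPCR for ITGAM, ITGB2 and JAML, plus genes that ATRA normally represses or leaves alone. I must verify my reference, because ribosomal transcripts and RNA per cell decline during differentiation.
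4. I will calculate ΔCt = Ct(target) − Ct(reference), subtract the untreated ΔCt to get ΔΔCt, and report 2^(−ΔΔCt).
5. I will measure surface markers and burst in continuous and washed cultures. Both should develop after washout, even with round nuclei, so shape gets its own column.

If the panel follows the ATRA control, well above untreated and compound-only cells, the immature label has to go. Recovery after washout supplies the functional evidence, although alone it could reflect a reversible block. I will write "blocked" only if induction fails in viable cells. With no validated cutoff, I must weigh partial effects against variation between independent repeats.

The trafficking explanation is inferred, and the evidence covers only this inhibitor and line. The libraries can wait for our own check.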